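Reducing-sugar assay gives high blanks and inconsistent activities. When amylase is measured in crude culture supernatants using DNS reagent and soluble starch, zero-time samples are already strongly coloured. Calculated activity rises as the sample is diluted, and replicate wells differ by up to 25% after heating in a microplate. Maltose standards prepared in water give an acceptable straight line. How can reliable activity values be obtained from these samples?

The high blanks most likely come from reducing sugars in the medium. Confirm by heating supernatant and starch separately with DNS. If the supernatant colours, desalt it into calcium-containing assay buffer; if the starch does, replace it. Subtract individual zero-time blanks, adding DNS before enzyme.

Activity rising with dilution suggests substrate depletion or saturated absorbance. Assay serial dilutions in 0.5% starch for 5, 10 and 15 minutes, accepting only linear rates that agree after dilution correction.

The scatter probably reflects evaporation and uneven heating. Heat samples and maltose standards, prepared in matching buffer, in a sealed PCR plate at 95 °C for 10 minutes under a heated lid. Cool, transfer and read at 540 nm.

If background persists, use a dyed-starch assay such as Phadebas, which does not detect reducing sugars.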